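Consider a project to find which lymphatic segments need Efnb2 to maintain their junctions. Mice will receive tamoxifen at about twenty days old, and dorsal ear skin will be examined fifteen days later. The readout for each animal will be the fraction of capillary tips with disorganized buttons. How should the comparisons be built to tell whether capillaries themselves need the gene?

Start with what produces the score. It reflects background irregularity, any effect of gene loss in the capillary, and any effect of loss elsewhere.

For a pan-lymphatic driver, define P as the mean mutant score minus the mean score of induced Cre-positive control littermates. Subtraction removes the background but leaves local and distant effects mixed.

The distant effect cannot be assumed to be zero. At this age, Efnb2 deletion with Pdgfb-CreERT2 disorganizes ear buttons although the driver normally spares capillaries, probably through injury to collectors. It follows that spared capillaries in a mutant cannot supply the background either.

We therefore need a second difference, S, calculated in the same way for the capillary-sparing driver and its own controls. Check sparing with a reporter, stain VE-cadherin and LYVE1, and count matched, blind-ended tips without knowing genotype.

If S is clearly above zero, a positive P cannot establish a local requirement, though one may exist. If S is near zero despite similar collector damage, a positive P favors one. Measure S before interpreting P as cell-autonomous.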